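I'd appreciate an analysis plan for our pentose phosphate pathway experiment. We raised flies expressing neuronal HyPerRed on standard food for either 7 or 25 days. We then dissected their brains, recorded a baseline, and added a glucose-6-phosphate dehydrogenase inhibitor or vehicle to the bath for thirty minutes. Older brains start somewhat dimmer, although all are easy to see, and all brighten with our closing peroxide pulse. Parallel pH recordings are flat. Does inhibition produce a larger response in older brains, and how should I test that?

You can use a standard within-brain analysis. Sensors can go dark in tissue that has spent days or weeks with impaired antioxidant metabolism, which would undermine a comparison at late ages. Your flies aged with the pathway intact and met the inhibitor only in the bath, so that history is absent. Both age groups also have visible, responsive sensors.

Draw the same anatomical region in each brain, correct for movement, and subtract background. Average the frames before addition to obtain F0, then calculate (F − F0)/F0 over time. This accounts for differences in how much sensor each brain contains.

Choose one summary for all recordings, such as the mean over the last five minutes of treatment, excluding the closing pulse. With each fly as one replicate, fit a model containing age, treatment and their interaction. The interaction answers your question, because it tests whether the difference between inhibitor and vehicle depends on age. Report it with a confidence interval, show the individual brains, and describe the outcome as a relative HyPerRed response.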